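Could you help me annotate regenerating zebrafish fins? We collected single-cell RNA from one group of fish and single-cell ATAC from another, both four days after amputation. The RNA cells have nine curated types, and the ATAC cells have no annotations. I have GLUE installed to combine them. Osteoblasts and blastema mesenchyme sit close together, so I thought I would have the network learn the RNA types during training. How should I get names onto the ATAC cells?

Keep the type labels out of GLUE's training. Integrate using counts and peak–gene links, then give each ATAC cell the majority label of its 30 nearest RNA cells in the finished embedding. An added RNA classification loss rarely improves transfer, and in GLUE it tends to lower accuracy even for types present in both assays. Your RNA osteoblasts could separate beautifully while the ATAC calls get worse. This expectation comes from mammalian tissues, and checking it in fins requires independently annotated ATAC cells. Since you have none, stay with the unsupervised default.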